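Toxicologists tend to assume that blood should be drawn once a dosed mouse looks ill. When illness takes days, however, proteins released by an injured heart may already be back to normal, probably because release has slowed and clearance is rapid.

Brain imagers likewise expect a distant target to light up late after manganese is injected into mouse cortex. It can instead brighten within hours and fade overnight, probably as the source empties. Each signal has a window that closes unannounced.

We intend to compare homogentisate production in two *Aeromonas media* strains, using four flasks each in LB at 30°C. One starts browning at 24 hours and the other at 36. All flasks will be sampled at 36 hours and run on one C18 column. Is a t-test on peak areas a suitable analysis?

One clock time catches these processes at different stages. With a short-lived signal, that turns a difference in timing into an apparent difference in amount.

Homogentisate, probably lost by oxidation, is our heart protein or manganese, and the earlier strain is the one observed too late. It could test as significantly poorer even if its peak were equally high.

Homogentisate is best caught at first visible browning and can be very low twelve hours later, despite continued darkening. Sample each strain at its own onset, with flanking samples no more than twelve hours away. Then compare each flask's highest observed concentration, reporting onset times separately.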